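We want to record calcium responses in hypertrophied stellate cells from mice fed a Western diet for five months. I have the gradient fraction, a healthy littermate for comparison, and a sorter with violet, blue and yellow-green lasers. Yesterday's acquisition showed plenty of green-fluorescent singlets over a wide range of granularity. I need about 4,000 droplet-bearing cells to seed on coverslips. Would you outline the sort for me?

Each dot on your plot combines a cell's total green emission with the light it deflects sideways. Retinoid droplets contribute to both, but opaque cells with evenly glowing cytoplasm are also bright, and they make up most of what is recovered at the highest scatter. Chasing granularity therefore enriches the wrong cells while fluorescence purity looks fine.

Instead, take the middle of the scatter range. Fit a 100 µm nozzle at about 25 psi and keep singlets greener than both the littermate's cells and the dim population. Switch side scatter to linear, because log scaling crowds the bands together. Read it from the yellow-green 561 nm line if you can, avoiding droplet fluorescence excited at 488 nm.

Sort a little of the medium and high bands, then score 100–200 cells apiece by phase contrast and fluorescence. Draw your upper edge where opaque cells begin to prevail. That edge is not well established across preparations, so verify yours.

Anticipate around half intact, and budget 8,000–12,000 events before handling losses. Record that day, choosing cells with clearly separate droplets.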